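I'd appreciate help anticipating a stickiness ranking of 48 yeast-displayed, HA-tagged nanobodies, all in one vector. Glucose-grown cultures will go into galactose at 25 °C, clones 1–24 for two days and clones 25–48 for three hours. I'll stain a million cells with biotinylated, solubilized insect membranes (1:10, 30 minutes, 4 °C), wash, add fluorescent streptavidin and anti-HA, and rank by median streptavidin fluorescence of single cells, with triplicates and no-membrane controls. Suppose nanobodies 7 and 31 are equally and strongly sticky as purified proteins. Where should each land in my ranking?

The three-hour induction for clones 25–48 is what will decide this. Yeast leaving glucose must first escape repression of the GAL promoter, then make the nanobody and export it to the wall. After three hours at 25 °C, many cells will display little or none, whereas two days gives abundant display. Captured membrane reagent rises with the number of nanobodies per cell, and your ranking uses raw streptavidin signal. The likely difference is severalfold or more, and it follows clone number, so triplicates will simply reproduce it and no-membrane controls will not correct it.

Nanobody 7 should land near the top. Nanobody 31 should fall well below it, probably near background with the other briefly induced clones, and would be wrongly judged clean. Its exact position is unpredictable.

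Induce all 48 for the same two days, then compare streptavidin fluorescence within a matched anti-HA gate. Normalizing the three-hour samples to HA is an unreliable rescue because both signals may be near background. With matched induction and display, 7 and 31 should both rank high.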